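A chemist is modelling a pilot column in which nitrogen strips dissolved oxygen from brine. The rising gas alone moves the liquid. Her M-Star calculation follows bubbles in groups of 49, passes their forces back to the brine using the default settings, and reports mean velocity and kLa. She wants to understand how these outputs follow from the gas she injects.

If one bubble exerts force f, then N bubbles exert Nf. The solver applies N^n f, where n is the third-law coupling exponent, so the transmitted fraction is N^(n−1). M-Star has defaulted to n = 0.5, giving 49^(−0.5) = 1/7.

Velocity responds less than proportionally to force, falling by roughly half. The slower liquid retains bubbles longer, adding interfacial area and leaving kLa deceptively similar.

Requiring N^(n−1) = 1 gives n = 1. She should set this and confirm velocity against individual tracking. In industrial vessels, the concentrated force can destabilize the calculation.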